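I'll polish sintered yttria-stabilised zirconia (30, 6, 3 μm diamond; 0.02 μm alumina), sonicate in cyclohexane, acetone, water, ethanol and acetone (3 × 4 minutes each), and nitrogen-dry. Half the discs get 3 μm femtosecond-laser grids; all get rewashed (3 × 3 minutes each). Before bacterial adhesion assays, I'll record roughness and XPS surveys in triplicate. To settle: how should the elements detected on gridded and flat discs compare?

Let's follow an alumina particle left by the last polish. It sits on a hard, dense ceramic, with little opportunity to embed as it would in a soft metal. It then faces about an hour of sonication and another 45 minutes after patterning. Particles this small can cling, and ablation could remove survivors preferentially from gridded discs. However, a clear aluminium survey peak would need roughly a percent or more of the surface to remain covered. After this much washing, we would more likely have scattered traces near or below detection.

Now we follow the zirconia under the laser. It is briefly heated and ablated, and may lose some oxygen, but the material that redeposits contains the same elements. During the subsequent washes and time in air, its outer surface largely reoxidises and hydroxylates. Any remaining defects or phase changes would not add an element to the survey.

Finally, both surfaces collect airborne hydrocarbons while waiting for analysis. The laser may remove carbon initially, and grooves may later collect more, but the shared rewash and similar storage should leave us with differences in amount only.

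We should therefore detect the same elements on gridded and flat discs: zirconium, oxygen, a smaller yttrium signal and adventitious carbon, with no appreciable aluminium expected from polishing. The gridded discs will be rougher, and their atomic percentages, especially carbon and oxygen, may differ somewhat.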